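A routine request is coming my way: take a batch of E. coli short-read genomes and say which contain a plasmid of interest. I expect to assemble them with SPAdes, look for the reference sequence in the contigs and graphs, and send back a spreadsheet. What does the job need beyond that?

It needs another pass for the blanks. SPAdes can drop a whole E. coli plasmid from both outputs despite adequate reads, so those rows start as unresolved. I'll remove adapters, trim at Phred 20 and run default plasmidSPAdes, which gets back about half of such plasmids, then add its finds to my original hits. For whatever remains, I'll map reads to the reference, entering "not detected in the reads" when chromosomal depth is good and the plasmid-specific regions have no coverage.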